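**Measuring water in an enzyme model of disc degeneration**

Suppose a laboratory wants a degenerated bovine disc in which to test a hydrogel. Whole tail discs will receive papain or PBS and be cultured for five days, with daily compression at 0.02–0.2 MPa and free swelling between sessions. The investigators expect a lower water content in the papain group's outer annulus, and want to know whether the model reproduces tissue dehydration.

Lower water content than the controls would not establish drying. PBS-injected outer annulus can become wetter during culture while papain-treated annulus remains close to its starting value. The controls then create the entire gap.

Laboratories do not all obtain this result. Check locally by comparing fresh and PBS-cultured outer annulus from about five animals, and size the main experiment from that pilot.

The essential step is to reserve one randomly chosen disc per animal for sampling on day 0, without injection or loading. Wash all discs alike, and harvest both cultured groups after overnight recovery. Cut about 50 mg each of outer annulus, inner annulus and nucleus, weigh at once, and lyophilize to constant mass. Water percentage is 100 × (wet − dry)/wet.

Compare the three groups region by region, accounting for animal and multiple comparisons. Verify digestion by assaying glycosaminoglycan in tissue and medium, because the nucleus can lose about half with little change in hydration.

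Report both the fresh and PBS comparisons, and accept the model as dehydrated only in regions that fall below day 0.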